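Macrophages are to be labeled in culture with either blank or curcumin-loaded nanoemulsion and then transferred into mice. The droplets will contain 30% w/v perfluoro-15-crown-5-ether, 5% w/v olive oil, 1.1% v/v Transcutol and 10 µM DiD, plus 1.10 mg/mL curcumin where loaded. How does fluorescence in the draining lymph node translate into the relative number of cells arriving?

Ordinarily one divides the groups' signals, which assumes equally bright droplets. But signal is proportional to cells × droplets per cell × droplet brightness. Even with equal uptake, therefore, signal ratio = cell ratio × R, where R is loaded brightness divided by blank brightness.

On slender, cell-free evidence, R can fall below 1 for DiD, despite spectral separation, but stays near 1 for DiR.

Estimate R from duplicate same-day batches sharing dye stock and storage, read together from undiluted to 1:16 in water. Choose DiR, and require R = 1 within batch variation before labeling cells.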